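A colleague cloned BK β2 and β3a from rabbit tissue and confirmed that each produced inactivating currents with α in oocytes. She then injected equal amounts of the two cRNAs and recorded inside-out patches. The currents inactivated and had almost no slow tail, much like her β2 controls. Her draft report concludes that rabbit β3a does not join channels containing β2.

That conclusion is premature. Human β2 masks mouse β3a at equal doses although they can coassemble, and working well alone says little about competing. The rabbit pair needs its own titration. She should hold β2:α near 1:1 and begin with 4- to 24-fold excesses of β3a, keeping stocks and oocyte batch constant. She should then follow trypsin removal of inactivation and compare mixed and segregated models using the effective β2 fraction sQ2/(sQ2 + Q3), where Q denotes injected amount. One fitted advantage s must describe every ratio before she trusts either model.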